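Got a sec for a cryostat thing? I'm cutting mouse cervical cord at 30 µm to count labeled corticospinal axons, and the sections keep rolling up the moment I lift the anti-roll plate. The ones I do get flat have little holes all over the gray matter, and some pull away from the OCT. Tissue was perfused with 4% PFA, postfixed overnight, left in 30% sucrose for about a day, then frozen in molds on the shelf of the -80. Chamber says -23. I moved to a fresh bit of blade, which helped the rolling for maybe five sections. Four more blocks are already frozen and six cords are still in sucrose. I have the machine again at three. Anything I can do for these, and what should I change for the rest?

The holes are most likely ice damage from slow freezing in the -80, perhaps with incomplete cryoprotection. The rolling suggests the block is too cold, and the separation usually comes from sucrose left on the surface. You can improve the cutting today, but existing holes are permanent.

At three, set the chamber and specimen head to about -18 and give the blocks 30 minutes to equilibrate. Use a new blade, clean the anti-roll plate and check it for nicks. Since fresh edge helped only briefly, brush away OCT buildup every few sections. Cut slowly, wait a few seconds before lifting the plate, and hold the OCT border with a cold brush. If sections still curl, adjust the plate and try -16, going colder again if they wrinkle. Failing that, drop the rolls into PBS, where they usually open, and handle them free-floating, which also makes the OCT separation irrelevant.

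Leave the other six cords in 30% sucrose at 4°C until they sink, allowing two to three days in total. Blot them well, let them sit in OCT for 30 to 60 minutes, then embed in fresh OCT. Stand the molds in isopentane chilled on dry ice to about -50, keeping the liquid below the rim, until they turn opaque. Powdered dry ice also works. Freeze and cut one before committing the other five, and nick one ventral side so you can tell left from right in floating sections.

Test a few sections from each of the four frozen blocks, but don't thaw and refreeze to fix the holes. Check the label in the ventral part of the dorsal columns, where the main tract runs. If that is intact, tract counts may be usable even when gray matter collateral counts aren't. Record the freezing method for each animal and check how it falls across your groups, because ice damage could masquerade as axon loss.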